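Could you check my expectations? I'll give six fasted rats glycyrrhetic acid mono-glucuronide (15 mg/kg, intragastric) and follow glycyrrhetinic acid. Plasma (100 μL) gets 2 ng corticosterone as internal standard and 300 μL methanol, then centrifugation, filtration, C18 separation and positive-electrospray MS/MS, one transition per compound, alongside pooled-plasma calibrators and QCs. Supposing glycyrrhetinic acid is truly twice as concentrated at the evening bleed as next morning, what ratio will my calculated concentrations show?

You would expect 2:1, provided every sample contains the same amount of internal standard. However, corticosterone is the rat's main glucocorticoid, and the instrument cannot distinguish your spike from the animal's own hormone.

Your spike equals 20 ng/mL of plasma. Endogenous levels are roughly 10–50 ng/mL in the morning and 100–300 ng/mL around lights-off, and fasting and handling can raise them. On a normal light cycle, the evening analyte signal will therefore be divided by a much larger number.

Taking illustrative values of 200 ng/mL in the evening and 30 ng/mL in the morning, the calculated ratio is 2 × (30 + 20)/(200 + 20), or about 0.45. Calibrators and QCs made from one pool share a constant background, so they can pass despite this error.

The 2:1 expectation does not hold. You will probably see the difference flattened or reversed, at roughly 0.5:1 with wide variation between rats. Replace corticosterone with isotope-labelled glycyrrhetinic acid, or an analogue confirmed absent from blank plasma, before running the study.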